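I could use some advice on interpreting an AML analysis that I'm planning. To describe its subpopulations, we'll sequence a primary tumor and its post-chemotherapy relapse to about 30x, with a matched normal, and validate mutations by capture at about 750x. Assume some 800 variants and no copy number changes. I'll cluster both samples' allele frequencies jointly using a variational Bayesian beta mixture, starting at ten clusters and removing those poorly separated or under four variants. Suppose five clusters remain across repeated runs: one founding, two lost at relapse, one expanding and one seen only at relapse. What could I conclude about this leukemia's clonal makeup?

I'll follow a subclone's mutations from the sample to the final cluster. First they must be discovered at 30x. A variant at 25% allele frequency gives seven or eight reads, but one at 2% usually gives none or one. Capture cannot recover undiscovered sites, so populations rare in both samples drop out, while those abundant in either are measured in both.

Next, at 750x, sampling error is roughly one to two percentage points. Without copy number changes, frequencies translate cleanly into cell fractions after allowing for purity. Clones merge only if they are similar at both time points.

Could there be too few mutations at clustering? With 800 variants, a subclone carrying just 2% contributes sixteen, comfortably above the cutoff of four. Scarcity should therefore hide only sparsely marked branches, and gives me little reason to doubt five stable, separated clusters.

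I would conclude that this leukemia contains at least five genetically distinguishable populations across the two samples: a founding clone and four descendants. Two fell below detection after chemotherapy, one survived and expanded, and one emerged at relapse, either newly arisen or previously below roughly 1% allele frequency. That supports relapse by clonal evolution from the original leukemia.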